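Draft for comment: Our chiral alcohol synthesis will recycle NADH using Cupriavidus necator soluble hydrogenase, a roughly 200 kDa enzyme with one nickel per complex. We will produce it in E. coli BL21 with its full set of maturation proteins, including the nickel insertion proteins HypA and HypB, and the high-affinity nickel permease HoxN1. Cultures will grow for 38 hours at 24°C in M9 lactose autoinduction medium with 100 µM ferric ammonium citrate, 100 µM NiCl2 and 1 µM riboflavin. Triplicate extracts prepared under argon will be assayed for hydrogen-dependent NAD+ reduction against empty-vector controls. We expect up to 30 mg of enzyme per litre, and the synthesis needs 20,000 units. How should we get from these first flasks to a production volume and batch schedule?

The natural route is to measure units per litre and divide that into 20,000. That works if the first flasks fairly represent what the strain can make, so consider what a low yield would mean. You would probably blame difficult maturation and compensate with volume, but something else could produce the same number.

Missing maturation factors are unlikely, since you supply the full set. Oxygen damage during extraction is limited by the argon, and this enzyme is known to be oxygen tolerant. Host activity is covered by the empty vector. BL21 is known to take up nickel poorly, but HoxN1 addresses that.

That last fix, however, changes what nickel dose is sensible. At 30 mg per litre and 200 kDa, the enzyme holds only 0.15 µM nickel, so you are supplying nearly 700 times its requirement. Such doses are tolerated in rich broth, where amino acids and peptides bind the metal. M9 offers much less protection, and your citrate arrives with iron competing for it. You are also installing a high-affinity importer and growing for 38 hours. Nickel can inhibit E. coli at low micromolar levels in minimal medium, disturbing metalloenzymes and iron handling, and your product needs several iron-sulfur clusters. HypA and HypB cannot be expected to buffer that excess.

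I therefore think nickel toxicity is a substantial risk, although its severity is uncertain and labs disagree on whether such doses reduce hydrogenase yield. All three replicates could agree on a depressed yield, clearly above the empty vector, and you would scale up a poisoned culture without knowing it.

Run the first flasks with the complete production strain at 1, 10 and 100 µM nickel, recording final biomass alongside activity. Even the lowest dose exceeds the enzyme's requirement more than sixfold. Choose the condition giving the most units per litre, then divide 20,000 by that yield multiplied by your processing recovery. For illustration, 1,000 units per litre at 50% recovery means 40 litres, or four 10-litre batches at about three days each. Fix the volume and calendar only after the nickel comparison is in.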